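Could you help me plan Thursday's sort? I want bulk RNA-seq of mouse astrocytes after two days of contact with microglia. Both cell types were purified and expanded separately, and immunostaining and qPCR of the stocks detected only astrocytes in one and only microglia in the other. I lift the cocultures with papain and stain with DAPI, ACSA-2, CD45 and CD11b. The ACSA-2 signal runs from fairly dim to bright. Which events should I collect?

Most people would start by collecting everything above the ACSA-2 fluorescence-minus-one control after excluding microglia, and that is the right choice for you.

That gate causes trouble in freshly dissociated adult brain. There, intermediate events bring neuronal and endothelial RNA through the viability and exclusion gates, even though few neurons survive, so only the bright population should be taken. Your dishes were assembled from verified astrocyte and microglial stocks. They contain no neurons or vessels to supply that RNA, and trimming dim events would cost you real astrocytes.

1. Block Fc receptors before staining, since microglia can bind antibodies through them.
2. Gate cells on scatter, then select DAPI-negative singlets.
3. Remove events positive for CD45 or CD11b.
4. Set the threshold with a control containing every stain except ACSA-2, and collect the whole positive range.
5. Process your astrocyte-only comparison wells identically.

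After sequencing, check C1qa and Tyrobp for microglial carryover, then run your differential expression analysis as usual.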